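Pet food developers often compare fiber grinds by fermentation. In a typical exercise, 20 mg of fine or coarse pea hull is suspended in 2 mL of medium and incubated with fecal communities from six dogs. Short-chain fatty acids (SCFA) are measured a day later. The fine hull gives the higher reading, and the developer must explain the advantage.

The hulls remain solid during incubation, so they supply surfaces as well as food. Non-nutritive particles alone can raise SCFA modestly, in the order fine, coarse, none. Attributing the entire advantage to digestibility may therefore exaggerate its role. The mechanism is unsettled and reports conflict, so verify the effect with your own canine communities.

1. Prepare washed inert beads in both hull sizes, at several masses spanning 0 to 500 mg per tube.
2. Feed bead tubes and particle-free controls the same soluble carbon. This is essential, because little fermentation means little detectable effect. Use 5% glucose, at which the effect can persist for 24 hours, and also a concentration approximating the hulls' yield.
3. Incubate these beside the hulls, using the same dogs' communities.
4. Test within dogs whether SCFA rises with bead mass and falls with diameter.
5. Compare the size gaps for beads and hulls at similar area, using sphere area = 6 × mass / (density × diameter).

Area matching is an untested approximation. Never subtract a 500 mg bead effect directly from a 20 mg hull effect.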